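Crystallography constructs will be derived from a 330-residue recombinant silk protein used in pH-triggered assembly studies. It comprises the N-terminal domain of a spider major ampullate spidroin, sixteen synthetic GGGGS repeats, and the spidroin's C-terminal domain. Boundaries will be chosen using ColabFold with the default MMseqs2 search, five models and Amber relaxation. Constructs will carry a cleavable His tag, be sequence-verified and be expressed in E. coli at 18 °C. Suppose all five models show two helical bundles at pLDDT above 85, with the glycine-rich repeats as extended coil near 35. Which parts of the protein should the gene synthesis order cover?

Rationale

The first consideration is whether low confidence in the repeats really indicates disorder. A pLDDT near 35 can reflect a poor alignment or a segment that folds only with partners, and native spidroin repeats do form ordered sheets during assembly. These 80 residues, however, are synthetic GGGGS, with neither the polyalanine blocks that crystallise in dragline silk nor a hydrophobic core. Sequence chemistry and prediction agree that they form a flexible tether, which would hinder lattice formation.

The second is whether the bundles can be trusted in an artificial fusion. Few database sequences will span the whole protein, but each terminal domain has natural homologues and is an autonomous five-helix fold. Together they account for about 250 residues, as expected for two complete domains. Their relative placement in the models carries little meaning, but boundary selection does not depend on it.

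Oligomerisation could matter because a single-chain prediction omits partners. The C-terminal domain forms a constitutive, intertwined dimer, often disulfide-linked, while the N-terminal domain dimerises as pH falls. Both associate with copies of themselves, so neither needs the other to fold. Keeping each natural domain whole preserves those interfaces, including any helix that packs against the partner subunit. Leaving them joined would instead allow the two interactions to connect molecules into heterogeneous chains in acidic crystallisation drops.

Finally, separation might discard the pH response under study. Yet the titratable residues governing N-terminal pairing and acid destabilisation of the C-terminal domain lie within the domains themselves. The linker supplies connectivity for assembly, but would be unlikely to contribute interpretable electron density.

The order should therefore cover two separate constructs, the complete N-terminal domain and the complete C-terminal domain, each with its cleavable His tag and with all sixteen repeats omitted. Confidence in this division is high, and the planned modelling and expression need no additions.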